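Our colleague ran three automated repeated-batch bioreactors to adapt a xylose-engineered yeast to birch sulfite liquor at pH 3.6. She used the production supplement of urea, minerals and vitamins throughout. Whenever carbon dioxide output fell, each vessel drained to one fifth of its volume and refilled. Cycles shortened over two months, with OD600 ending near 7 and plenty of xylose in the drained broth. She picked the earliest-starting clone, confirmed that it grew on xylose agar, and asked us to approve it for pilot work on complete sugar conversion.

The clone is not ready for approval. These reactors refilled while xylose remained, so there was little reward for using it. Hexoses and acetate go first, and a poorly nourished population may stop there. Shorter cycles suggest better tolerance, but neither they nor growth on xylose agar demonstrate xylose consumption in liquor.

Measure that directly in concentrated production medium. If the clone leaves xylose, repeat the evolution with these changes.

Above all, feed most lines well enough to finish. Run two vessels with 10 g/L yeast extract. Keep the third on 5 g/L urea, 6 g/L KH₂PO₄, 6.6 g/L K₂SO₄, 0.5 g/L MgSO₄·7H₂O, vitamins and trace elements. Xylose use gained under rich feeding can persist when the extract is withdrawn.

Open at 10-20% liquor, adding 20 g/L xylose while below 30% and 10 g/L from then through 50%. Acetate removal drives pH upward, so use pH control, or 50 mM potassium hydrogen phthalate in any flask stages.

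Leave far fewer cells behind. The present heel restarts each batch near OD600 1.4, which lets cells ride out inhibitors without adapting. Drain further or reinoculate to reach 0.1 or less.

Refill only once growth has flattened and a sample has been checked for xylose depletion, since a dip in carbon dioxide may merely mark the end of the hexoses. Should the mineral vessel repeatedly stop short, branch it into extract. Increase the liquor toward 90% as gains in lag and density run out.

Then screen clones from all three vessels in strong liquor with the production supplement. Judge remaining xylose and final biomass ahead of starting speed, and expect some extract-evolved clones to fail. Repeat the check after any pathway insertion or removal of vitamins.

The basis for this advice is narrow and does not establish nitrogen as the cause. Match inocula and log dissolved oxygen so that the vessels can be compared fairly.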